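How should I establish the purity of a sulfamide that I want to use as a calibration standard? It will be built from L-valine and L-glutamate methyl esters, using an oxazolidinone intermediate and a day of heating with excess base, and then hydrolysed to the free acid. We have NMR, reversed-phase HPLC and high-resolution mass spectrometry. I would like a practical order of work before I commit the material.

Build a diastereomer check into the work. This route can give mixtures for aspartate–glutamate and glutamate–glutamate sulfamides. Your valine compound may behave differently, but it has two stereocentres, so the risk needs testing. An exact mass cannot tell diastereomers apart, and a single HPLC peak means little until you know that they would separate.

1. Verify the enantiopurity of both starting esters, for example by chiral HPLC.
2. Make a small reference batch from D-valine ester and L-glutamate ester. Keep some protected and hydrolyse the rest.
3. Spike each reference into the corresponding product, and find NMR or HPLC conditions that resolve the pair. Any minor signal that grows on spiking is the epimer, so do this before dismissing small signals as dirt.
4. Analyse unspiked crude and purified material. Divide the epimer's area by the combined area of both diastereomers to get its fraction.
5. Take samples early and late in the heating, and after hydrolysis. Prolonged contact with hot base might epimerize the α-carbons, but other steps could be the source. A jump implicates the step where it appears, and an unchanging fraction points to an earlier stage, such as making the oxazolidinone.

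If you see only one diastereomer, keep your synthesis and finish the usual assay for water, solvents and other impurities.

If you see two despite enantiopure esters, try the sulfamoyl chloride route first, taking over the whole sequence used for the acidic pairs. Reflux one ester hydrochloride with sulfuryl chloride in acetonitrile, without base, for 24 hours, and isolate the crude chloride. Mix it with the other ester hydrochloride in dichloromethane, chill in ice and add triethylamine. Give it 30 minutes at room temperature, wash and chromatograph. Hydrolyse with methanolic LiOH in THF at room temperature, acidify and purify on C18. Repeat step 4, and certify the standard only once it passes.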